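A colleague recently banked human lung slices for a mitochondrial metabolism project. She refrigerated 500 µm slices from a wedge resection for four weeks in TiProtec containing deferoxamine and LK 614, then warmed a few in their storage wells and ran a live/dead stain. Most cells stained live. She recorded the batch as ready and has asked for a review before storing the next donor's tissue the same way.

Approving slices by staining is customary, but it misses metabolic loss in cells with intact membranes. At four weeks, her two iron chelators can cut activity roughly fivefold relative to chelator-free storage without altering the stain.

She should omit both next time and test this batch metabolically before use. Since the evidence is sparse, she should also split some of the next donor's punches between formulations, store them four weeks, rewarm as usual and measure Alamar Blue. The higher retention, 100 × (stored − blank) / (fresh − blank), should determine her recipe.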